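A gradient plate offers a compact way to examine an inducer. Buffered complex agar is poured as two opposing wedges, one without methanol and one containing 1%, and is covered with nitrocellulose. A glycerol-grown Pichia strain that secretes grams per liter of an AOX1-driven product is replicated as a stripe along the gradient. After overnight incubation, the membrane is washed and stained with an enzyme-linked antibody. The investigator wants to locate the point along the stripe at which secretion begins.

Such a stripe may be uniformly dark, because a strong secretor can stain fully with no added methanol. The probable cause is partial derepression after removal from glycerol, combined with hours of protein capture and a stain that saturates. The low end is therefore no negative control, and a shallower gradient will not reveal a threshold.

Run an empty-vector stripe alongside the producer to define background. Since methanol diffuses and evaporates, also place both strains on a methanol-free plate incubated separately, and develop the membranes for the same time. A dark producer beside a pale empty-vector stripe on that plate shows that staining needs no added inducer. This check is worthwhile because the evidence for the effect is slight and its mechanism is unconfirmed.

To display a dose response, use a weak secretor, whose staining should rise over roughly 0.05–0.2% methanol, and confirm the range on plates of fixed concentration. To measure the strong secretor's response, induce cultures of matched density at several doses and compare serial dilutions of their supernatants by Western blot.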